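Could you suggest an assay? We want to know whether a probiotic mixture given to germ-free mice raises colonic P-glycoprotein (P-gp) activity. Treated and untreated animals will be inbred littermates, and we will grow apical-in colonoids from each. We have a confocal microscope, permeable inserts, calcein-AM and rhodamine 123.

Genetic background is the usual worry, but inbred littermates take care of that. Notice instead that your treatment can broadly alter metabolism, so any readout that cells must generate may shift independently of its target. In soil, added sugar can lower carbon dioxide release from organic matter without necessarily slowing decomposition, possibly because microbes respire the sugar instead.

Your metabolic product would be calcein, made fluorescent by esterases. Faster cleavage would brighten the treated cultures, and you might reject an effective probiotic.

Colonization can strongly induce carboxylesterases together with P-gp, though your mixture may differ. Since your colonoids also export into a closed lumen, brightness would not settle whether efflux rose or fell. Grow monolayers on the inserts, check their barriers, and measure rhodamine 123 transport in each direction, with and without tariquidar. Compare inhibitor-sensitive efflux, keeping each mouse's cultures separate.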